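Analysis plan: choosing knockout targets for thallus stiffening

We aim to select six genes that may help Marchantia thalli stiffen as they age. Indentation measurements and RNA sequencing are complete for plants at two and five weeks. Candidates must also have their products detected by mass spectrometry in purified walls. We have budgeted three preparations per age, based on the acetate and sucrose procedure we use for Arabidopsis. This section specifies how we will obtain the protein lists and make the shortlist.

Put 10 mM tris(2-carboxyethyl)phosphine (TCEP) in the grinding buffer, with 20 mM dithiothreitol (DTT) and polyvinylpolypyrrolidone (PVPP), before any thallus is disrupted. Otherwise, older samples can turn nearly black as oxidized phenolics attach to proteins, which could hide the candidates we want. DTT alone is insufficient, probably because acid suppresses its reactive form, whereas TCEP stays active. A normal total phenolic reading offers no reassurance, and gel filtration will not rescue a darkened sample.

We will pilot the five-week material first, then process both ages identically.

1. Harvest and wash about 4 g of young tips or 35–40 g of mature tips per preparation, adjusting to the pilot. Expect roughly a quarter as much protein per gram from older plants.
2. Make 5 mM sodium acetate with 0.4 M sucrose and, initially, 1% PVPP. Add the TCEP, DTT and protease inhibitors at the last moment. Readjust to pH 4.6, since TCEP hydrochloride overwhelms the acetate.
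3. Blend in ample buffer for 30 seconds at 4°C and spin at 30,000 g for 15 minutes. Repeat in acetate with 0.6 M and then 1 M sucrose.
4. Rinse the walls thoroughly with acetate on 25 µm mesh, grind in liquid nitrogen and lyophilize.
5. Extract twice with 0.2 M calcium chloride and twice with 2 M lithium chloride, both in acetate. Pool and desalt.
6. Submit extracts that give distinct, reproducible SDS-PAGE bands. Light brown is acceptable, and about 30–45% of identifications should be predicted wall proteins.

We will rank reproducibly detected wall proteins by their transcripts' increase with age. Nondetection will not be treated as absence, since salts leave covalently bound proteins behind.

Support for TCEP rests on improved color and usable proteomics in one species, and the best dose is unknown. Our pilot will therefore include a portion without it for comparison of color and bands.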